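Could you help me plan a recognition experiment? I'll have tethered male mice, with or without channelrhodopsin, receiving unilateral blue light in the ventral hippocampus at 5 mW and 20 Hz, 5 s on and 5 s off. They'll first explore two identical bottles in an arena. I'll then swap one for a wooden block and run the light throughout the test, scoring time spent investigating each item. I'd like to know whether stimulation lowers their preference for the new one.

Your mice are choosing between objects, and novel-object recognition stays interpretable with this light throughout the test. It is in repeat Y-maze sessions, with light across the delay and test, that opsin-free controls drop to chance.

Use the standard design. Give both groups identical light, counterbalance objects and sides, and score blind. Divide novel-object investigation time by total object investigation time, confirm as usual that controls exceed 50%, and compare the groups directly. Report the outcome as a finding about memory for objects rather than places.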